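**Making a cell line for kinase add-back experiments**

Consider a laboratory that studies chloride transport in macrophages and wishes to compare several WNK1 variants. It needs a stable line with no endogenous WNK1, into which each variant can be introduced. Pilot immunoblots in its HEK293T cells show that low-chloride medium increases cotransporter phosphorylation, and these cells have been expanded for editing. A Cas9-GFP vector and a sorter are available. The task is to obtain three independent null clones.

Before deleting a gene, consider whether the host can tolerate its absence through weeks of cloning. For WNK1, the concern arises in immortalized macrophages with an intact NLRP3 inflammasome. The kinase helps restore chloride and potassium, and loss of these ions promotes NLRP3 activation. Nulls appear to be selected against, probably through pyroptosis, although that explanation is inferred. Such work is best begun in a line lacking NLRP3, ASC or caspase-1, or done by Cre-mediated deletion without cloning.

HEK293T cells have no functional NLRP3 inflammasome. Disabling an inflammasome gene first would gain nothing, and conventional editing is appropriate.

1. Choose two or three guides against early coding sequence in human WNK1, such as exon 1. Include a non-targeting guide for controls.
2. Deliver each guide with Cas9-GFP and sort the fluorescent cells.
3. Sequence a sample of the pool to confirm editing, and plate single cells from the remainder.
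4. Expand and genotype about 30–40 clones. If a fraction p are null, n clones should yield about np nulls, and the probability of at least one is 1 − (1 − p)^n. Yield depends on guide activity and gene copy number, so estimate p from the first plate and pick more if necessary.
5. Establish that every allele is disrupted, remembering that these cells may carry more than two.
6. Confirm that the protein is absent. Its large size calls for a gradient gel and overnight transfer in the cold, with parental lysate as a positive control.
7. Freeze three independent nulls together with control clones from the same parent.

Repeat the low-chloride treatment on these clones, checking viability by dye exclusion or LDH release. Before comparing variants, show that reintroducing normal WNK1 reverses any change in cotransporter phosphorylation.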